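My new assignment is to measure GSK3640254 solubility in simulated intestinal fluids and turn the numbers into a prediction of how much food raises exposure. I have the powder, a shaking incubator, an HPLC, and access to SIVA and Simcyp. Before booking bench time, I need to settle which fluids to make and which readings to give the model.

My instinct is to use ordinary FaSSIF and FeSSIF and assume any extra fat would only dissolve more. With this zwitterion that is wrong, since oleic acid takes away about half the fasted solubility. Micelle partition coefficients from the ordinary recipes would put fasted exposure too high and the food effect too low. I wouldn't spot it in the fed simulation, which barely depends on the choice.

So I need oleic acid and cholesterol in both fluids. For fasted, I'll add 0.53 and 0.027 mg/mL, respectively, to 3 mM taurocholate and 0.75 mM phosphatidylcholine at pH 6.5. For fed, I'll add 6.5 and 0.72 mg/mL to 15 mM taurocholate and 3.75 mM phosphatidylcholine around pH 5.

After 24 hours at 37 °C, I'll assay both, fit the neutral and ionized coefficients to those two readings together, and see how closely the fit returns my fasted measurement. Pooling other media or pH values would force one fed prediction onto very different conditions.

I still won't capture how fed solubility shifts with pH, but fasted exposure will be closer. I'm making the supplemented pair.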